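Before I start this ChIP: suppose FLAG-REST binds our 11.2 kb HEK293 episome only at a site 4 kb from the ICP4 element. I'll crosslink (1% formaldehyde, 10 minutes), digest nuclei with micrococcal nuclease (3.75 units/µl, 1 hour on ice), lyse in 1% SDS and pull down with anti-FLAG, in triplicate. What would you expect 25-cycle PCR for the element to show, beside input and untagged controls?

The element comes down only if it stays attached to the REST site, so I'd wonder whether the episome could survive largely intact. That needs 4 kb, roughly twenty nucleosomes' worth, to escape cutting, or the longer route around the circle. Ice slows the nuclease, but that is a generous dose for a full hour, and episomal chromatin is accessible to it. Most fragments should be one to a few nucleosomes long, and 25 cycles is unlikely to make much of rare long survivors.

I'd expect a clear input band, and little or no element product in all three FLAG-REST pull-downs, about the same as in the untagged controls.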